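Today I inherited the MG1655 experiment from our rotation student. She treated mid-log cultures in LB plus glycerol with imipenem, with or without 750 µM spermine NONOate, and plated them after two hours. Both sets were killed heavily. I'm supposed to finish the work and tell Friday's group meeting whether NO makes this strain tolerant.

First I'll repeat that exact dose with cells grown and treated in minimal salts plus 0.4% glucose, alongside LB. Rich broth apparently lets NO-treated cells keep the proton motive force that killing needs, so her plates could hide substantial tolerance.

In both media, I'll include about 50 µM CCCP, with and without imipenem, as a positive control. I'll also measure depolarization after 15 minutes of NO using 1 µM DiSC3(5), against untreated and depolarized references. If NO raises fluorescence and survival more in glucose, Friday's answer is that tolerance depends on the medium.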